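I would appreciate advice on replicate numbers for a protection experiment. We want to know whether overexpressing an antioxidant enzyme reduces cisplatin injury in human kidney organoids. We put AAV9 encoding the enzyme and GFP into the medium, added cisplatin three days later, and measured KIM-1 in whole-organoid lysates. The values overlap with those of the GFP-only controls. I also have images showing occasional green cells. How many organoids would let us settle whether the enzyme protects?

More replicates will help little until more cells carry the enzyme. If one cell in twenty expresses it, even complete protection of those cells might lower a bulk injury signal by only about a twentieth. Your present result therefore says little about the enzyme.

The likeliest fix is AAV6, which tends to reach cultured human kidney tissue far more widely than AAV9 does.

First, compare AAV6, AAV2 and your current capsid using an identical reporter. Estimate cell number from dissociated siblings, and give intact, suspended organoids 100,000 vector genomes per cell. Read live single cells by flow at 72 hours, with untreated organoids defining the gate.

Next, stain sections with LTL. You need expression in proximal tubules, including deep ones, and equal delivery to every lineage has not been established.

Then confirm coverage with the enzyme construct. Choose the lowest adequate dose that leaves viability and baseline KIM-1 unchanged.

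Finally, repeat the cisplatin challenge in independent differentiations, and use that variability and the smallest worthwhile effect to calculate your sample size.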